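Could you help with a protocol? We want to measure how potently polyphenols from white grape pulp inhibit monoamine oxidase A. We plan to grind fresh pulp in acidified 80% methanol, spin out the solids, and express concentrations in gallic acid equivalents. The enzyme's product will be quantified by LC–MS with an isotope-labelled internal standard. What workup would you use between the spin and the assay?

Most people would first ask whether polyphenols quench the assay's fluorescence, but your mass spectrometric readout avoids that.

My concern is the step from what an entire extract does to what one family of molecules does. Other material can follow the target through a workup and add to the result, without ever appearing in a reagent blank. When silver nanoparticles are assayed by burning and weighing, for example, borate left from their synthesis can remain in the residue and pass for extra silver.

For you, protein could pass for extra polyphenol activity. In apple flesh, thaumatin-like protein survives this extraction and spin, probably helped by its stability and by tissue water weakening the solvent. Once isolated, that protein fraction inhibits monoamine oxidase A. Grapes contain related proteins, although you must establish whether they reach your extract and inhibit.

Begin with reducing 15% SDS-PAGE on the equivalent of 20–35 mg of pulp. Apple's Coomassie band lies near 33 kDa, but yours may run elsewhere. If you find protein, try 1 mL of extract on a 120 mL Superdex 75 column in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl. Collect well past one column volume. Assay the crude extract and protein fraction too, but calculate polyphenol potency from band-free pools with freshly measured phenolics.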